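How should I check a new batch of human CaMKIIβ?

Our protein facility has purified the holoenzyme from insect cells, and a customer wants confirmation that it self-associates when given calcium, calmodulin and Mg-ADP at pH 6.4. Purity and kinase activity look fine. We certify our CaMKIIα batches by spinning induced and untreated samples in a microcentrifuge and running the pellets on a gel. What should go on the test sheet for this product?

Most people would copy the α test and spin at 16,000 × g, but that could fail a good batch. Induced β clusters largely stay suspended at that force, probably because they are smaller or less dense.

Pre-clear the stock at 100,000 × g for 45 min at 4 °C. Prepare induced and untreated reactions, then spin both at **100,000 × g for 30 min at 4 °C**. Compare their values of pellet/(pellet + supernatant). The untreated tube shows how much free enzyme comes down, and a reproducible rise above it demonstrates self-association.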